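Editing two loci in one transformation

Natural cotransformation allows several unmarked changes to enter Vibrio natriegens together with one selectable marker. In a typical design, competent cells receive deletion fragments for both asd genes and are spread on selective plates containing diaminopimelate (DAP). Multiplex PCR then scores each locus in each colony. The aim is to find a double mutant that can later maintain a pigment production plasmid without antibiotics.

Blaming a lack of double mutants on inefficient cotransformation would overlook that they probably die. External DAP does not seem to sustain this species once synthesis is abolished, possibly because too little enters, so screening more colonies is unlikely to help. First establish a plasmid expressing asd1 constitutively, without either deletion's homology arms. Then delete the chromosomal genes under plasmid selection, and confirm by flanking PCR and sequencing. The evidence covers only one background, so also edit empty-vector cells on DAP. Obtaining double mutants only with complementation suggests that feeding failed.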